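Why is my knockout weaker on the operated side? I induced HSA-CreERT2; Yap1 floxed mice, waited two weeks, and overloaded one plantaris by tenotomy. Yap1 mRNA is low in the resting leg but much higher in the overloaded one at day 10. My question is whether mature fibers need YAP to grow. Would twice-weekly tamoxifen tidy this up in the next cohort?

Skip the boosters. That RNA may come from progenitors, newly fused nuclei or infiltrating cells, so judge deletion in the resting leg. HSA-CreERT2 is reliably fiber-specific only while satellite cells are quiescent. Dosing during overload seems to hit their differentiating offspring too, probably before fusion, so you could blame fibers for a progenitor defect.

Keep your schedule and measure Yap1 inside fibers by in situ hybridization. If much returns, unchanged growth settles nothing. Support for this is indirect and varies between labs, so check recombination in sorted differentiating myogenic cells around days 3–7.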